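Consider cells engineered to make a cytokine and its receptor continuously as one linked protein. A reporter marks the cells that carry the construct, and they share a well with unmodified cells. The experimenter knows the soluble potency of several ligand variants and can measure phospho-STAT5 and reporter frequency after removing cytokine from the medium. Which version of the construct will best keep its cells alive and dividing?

Begin with binding. For effective local concentration C and dissociation constant K, occupancy is roughly C/(C + K). This suggests that tighter binders win, or that all variants tie when C is large.

However, signal also depends on the number of available receptors, R:

Signal ∝ R × C/(C + K).

Near saturation, extra affinity barely improves occupancy, so any loss of R dominates. If tight binding soon after synthesis promotes degradation, a potent fusion can sit near the starved baseline while a weak one keeps signaling. That mechanism is unproven, and comparing surface with total fusion protein helps to probe it.

Soluble EC50 does not measure R, so the panel must include attenuated ligands. Linkers alter C and geometry, so each ligand needs several. Occupancy eventually falls as K rises, so weaker cannot always be better.

Finally, survival and division accumulate signal over days. For each ligand-linker pair, therefore, calculate:

Enrichment = reporter-positive fraction on withdrawal day five / fraction on day one.

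Select high enrichment supported by Bcl-2, dye dilution and day-three phospho-STAT5, judged against starved and fed controls.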